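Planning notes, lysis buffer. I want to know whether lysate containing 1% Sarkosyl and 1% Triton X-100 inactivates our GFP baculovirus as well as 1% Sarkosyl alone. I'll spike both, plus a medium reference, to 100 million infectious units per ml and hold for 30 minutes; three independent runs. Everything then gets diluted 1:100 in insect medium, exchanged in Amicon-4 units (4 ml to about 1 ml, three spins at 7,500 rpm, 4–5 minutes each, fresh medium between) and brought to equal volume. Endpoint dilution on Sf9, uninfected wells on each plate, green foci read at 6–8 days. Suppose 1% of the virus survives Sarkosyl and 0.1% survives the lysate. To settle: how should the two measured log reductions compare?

The comparison depends on whether the three arms behave alike after the hold. Baculovirus can stick to the filter or be damaged during exchange, but your medium reference goes through the same steps, so shared losses cancel. The cancellation could be imperfect, because traces of detergent may reduce sticking and the treated samples contain fewer infectious particles. However, all arms received the same total virus and are 99% insect medium, whose proteins or surfactant should dominate surface blocking. Erasing the expected gap would take a tenfold recovery difference between the detergent arms, whereas roughly twofold or less is plausible.

Triton carryover is the other asymmetry. Dilution leaves 0.01%, near its critical micelle concentration, and it may clear less efficiently than the nominal 64-fold exchange suggests. Could it keep killing virus or harm the Sf9 cells? Virus that survived 30 minutes in a hundred times more detergent is unlikely to lose another log during these short spins. The lysate arm should also retain roughly 1,000 infectious units per ml at the 4 ml volume, before handling losses. Its endpoint therefore lies around a further hundredfold dilution, where even uncleared Triton would be harmless. Any toxicity should be confined to the first wells.

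You should measure about 2 logs of reduction for Sarkosyl alone and about 3 logs for the lysate, each against the processed medium reference. The lysate should come out about one log more effective, give or take a few tenths from the titration.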